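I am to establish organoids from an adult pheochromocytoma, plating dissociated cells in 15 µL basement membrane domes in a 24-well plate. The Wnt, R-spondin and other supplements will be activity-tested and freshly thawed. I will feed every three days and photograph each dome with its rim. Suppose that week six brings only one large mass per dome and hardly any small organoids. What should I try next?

Most people would blame stale growth factors, but mine will be fresh and tested. What strikes me is that I will have drawn a boundary before learning where the objects of interest lie. If they tend to fall beyond it, what remains is both too little and the wrong mixture. Population geneticists meet this when they drop very common variants from non-recombining sequences: they can discard the evidence that harmful mutations rode along with beneficial ones, and so overstate adaptation.

My cutoff is the edge of the photograph. It could make me abandon a productive well, or passage the mass as my one success. The few tumours described give reason to expect this. Cells leave the dome, and organoids appear outside it from about two weeks. Those inside form a web that contracts by about week four into a dense cluster of unknown role.

So my next move is a 4× tile scan of the entire well, through the dome's depth, and I may as well do that weekly from plating. I will feed by hand from a clear spot and examine the spent medium. At passage I will save the medium and rinse the floor before dissolving the dome, keeping the cluster apart. Even an empty scan will not end the attempt at six weeks, since first passage can take nine.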